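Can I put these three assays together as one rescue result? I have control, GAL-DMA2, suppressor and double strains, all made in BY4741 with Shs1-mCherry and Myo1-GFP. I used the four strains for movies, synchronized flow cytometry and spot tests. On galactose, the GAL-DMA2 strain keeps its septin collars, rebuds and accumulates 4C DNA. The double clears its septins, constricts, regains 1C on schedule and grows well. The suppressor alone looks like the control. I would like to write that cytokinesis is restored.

Yes, you can. Combining such assays gets risky in W303, where people repair the truncated BUD4 gene for imaging and can thereby change whether a suppressor restores division. There you would test both alleles. BY4741 is an S288C derivative that already has full-length BUD4, and all your readouts come from the same strains, so you need no extra set. Your controls establish the defect, and clearance, constriction, timely division and growth all agree. Present them together and say that the suppressor restores cytokinesis in BY4741.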